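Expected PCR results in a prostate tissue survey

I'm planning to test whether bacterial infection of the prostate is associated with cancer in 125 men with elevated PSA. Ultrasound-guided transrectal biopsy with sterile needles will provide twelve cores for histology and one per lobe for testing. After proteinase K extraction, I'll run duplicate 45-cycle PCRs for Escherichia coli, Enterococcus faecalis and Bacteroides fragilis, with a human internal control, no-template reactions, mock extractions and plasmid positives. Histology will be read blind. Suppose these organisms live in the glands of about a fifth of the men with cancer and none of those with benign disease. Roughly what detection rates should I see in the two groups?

Expect substantial detection in both groups, quite possibly in most men, instead of 20% with cancer and none with benign disease. The exact rates cannot be predicted, but they will probably be similar enough to obscure the true association.

The reason is the needle's route. It is sterile only until it meets the rectal wall, after which it can carry mucus, mucosa and faecal material into the core. Stray rectal organisms such as mycoplasmas would not matter, because specific primers would not amplify them. But E. coli, E. faecalis and B. fragilis are themselves common bowel residents. Faeces can contain millions or more of these bacteria per gram, and a 45-cycle PCR can detect a few genome copies, so a microscopic smear may be enough. Antibiotic prophylaxis or antiseptic cleansing won't solve this, since DNA from dead bacteria still amplifies.

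Both groups share the contamination, but it adds a large background to a small signal. As an illustration, if it made 70% of men positive, the benign group would read 70% and the cancer group at most about 76%, because most infected men would have tested positive anyway. With roughly 60 men per group, that gap would be lost in sampling noise. Two cores may also miss focal infection, narrowing it further.

Your controls could all behave perfectly. No-template reactions and mock extractions never pass through the rectum, and duplicate PCRs will agree on contaminating DNA just as readily as on DNA from the gland.

To answer the question, take the test cores transperineally after skin disinfection, with skin swabs and needle-rinse blanks, and use quantitative PCR. Confirm positives by in situ hybridisation to see whether the bacteria lie within prostate glands. Paired rectal swabs would help reveal carry-over in transrectal samples, but could not distinguish it from real infection by a man's own gut strains.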